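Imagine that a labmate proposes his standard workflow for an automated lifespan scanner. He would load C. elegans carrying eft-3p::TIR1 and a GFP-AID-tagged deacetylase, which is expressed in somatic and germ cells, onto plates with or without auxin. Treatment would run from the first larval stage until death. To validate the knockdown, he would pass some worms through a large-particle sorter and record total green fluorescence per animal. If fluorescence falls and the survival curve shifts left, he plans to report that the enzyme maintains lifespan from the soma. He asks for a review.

The scanner can establish a lifespan effect, but neither instrument, used this way, locates it. Total fluorescence would fall whether or not the germ cells lost their enzyme. That matters because eft-3p::TIR1, despite its somatic reputation, can deplete germline targets when auxin is given for long periods. Not all labs see the same result, and targets may differ, so he needs evidence from his own plates.

He should begin by setting aside sister plates with the scanner's auxin dose, food and temperature. From these he should sample worms at late L4 and at several adult ages, since an early sample cannot vouch for lifelong treatment.

At each age, he should image treated and untreated animals beside tagged animals that have no TIR1. The untreated group alone is an inadequate baseline, because the driver can remove some protein without auxin. The same session should confirm loss from somatic cells.

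For a practical readout, he can use an independent marker to choose the central plane of the gonad and take the mean of three distal boxes of roughly 9.7 × 12.9 μm. From that he subtracts the value for worms bearing just the driver and marker.

To distinguish the tissues, he should next load a sun-1p::TIR1 strain beside the original, followed by a single-tissue strain such as ges-1p::TIR1 for the intestine, all on the same auxin schedule. He must verify germline depletion in the former and germline retention in the latter. These extra strains reveal whether either loss is sufficient to shorten life, although effects on other somatic cells remain possible.

If the original strain retains its germline signal, his conclusion stands and should be reported with that evidence. If the signal is too weak to assess, he should call retention unverified and lean on the additional drivers. If it declines, he should test the germline contribution and leave "from the soma" out until a different driver or briefer treatment shortens life with germ cells measurably spared.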